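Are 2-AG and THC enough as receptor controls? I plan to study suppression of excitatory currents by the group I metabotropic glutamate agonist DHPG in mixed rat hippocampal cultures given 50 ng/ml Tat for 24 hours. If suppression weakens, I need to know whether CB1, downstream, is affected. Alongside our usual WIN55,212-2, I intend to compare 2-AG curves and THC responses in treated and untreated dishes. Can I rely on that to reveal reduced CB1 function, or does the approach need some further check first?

Yes, you can rely on it for that purpose. At excitatory synapses in these cultures, those two agonists expose a deficit caused by at least one form of Tat. The potency of 2-AG falls about fourfold and THC loses most of its action, while WIN keeps its usual EC50 and maximum. With WIN alone, you could wrongly clear CB1 and blame glutamate receptors or 2-AG synthesis.

What Tat does differs from lab to lab, so let your own dishes tell you whether the deficit is present. Here is how I would do it.

1. Use treated and untreated sister cultures, and express inhibition relative to each cell's baseline.

2. Build 2-AG curves at 0.5 Hz, comfortably covering 0.4 and 1.6 µM, the approximate midpoints without and with Tat. This matters most, because a saturating dose still inhibits strongly and can hide the shift.

3. Apply THC at 0.1–1 µM, stimulating at 0.1 Hz.

4. To see whether WIN misleads in your hands, compare all three at 0.1 Hz. Use 1 µM THC and the control half-maximal doses of the others, starting near 8 nM WIN and 0.4 µM 2-AG. If WIN is normal and either other response drops, confirm with full curves. If all three agree, WIN is hiding nothing under your conditions.

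5. If 2-AG alone drops, give both groups 1 µM JZL184 for 24 hours and retest 0.2 µM 2-AG. A difference that vanishes points to faster breakdown. One that remains argues against monoacylglycerol lipase as the cause.

These measurements show lost function without identifying the molecular fault, and a CB1 deficit would not exclude a second problem upstream.

Go ahead with your design. If 2-AG and THC responses are normal, look upstream for any loss of DHPG suppression. If both are weak, count CB1 as impaired when you interpret it.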